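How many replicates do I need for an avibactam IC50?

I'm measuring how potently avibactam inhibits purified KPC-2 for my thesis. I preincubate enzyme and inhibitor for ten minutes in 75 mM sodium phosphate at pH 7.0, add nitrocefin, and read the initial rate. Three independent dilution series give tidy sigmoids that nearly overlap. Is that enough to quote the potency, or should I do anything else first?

Change the buffer before adding replicates. Phosphate competes for KPC-2's active site (Ki about 7 mM), so at 75 mM expect an IC50 severalfold too high, however tidy the curves. Repeat in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0, keeping the same preincubation and under 0.5 mM phosphate from stocks. To confirm interference, run nitrocefin saturation curves in 10 to 100 mM buffer, with pH fixed and ionic strength matched using NaCl. If Km rises while kcat stays put, the buffer is competing. Label your existing IC50 as apparent.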